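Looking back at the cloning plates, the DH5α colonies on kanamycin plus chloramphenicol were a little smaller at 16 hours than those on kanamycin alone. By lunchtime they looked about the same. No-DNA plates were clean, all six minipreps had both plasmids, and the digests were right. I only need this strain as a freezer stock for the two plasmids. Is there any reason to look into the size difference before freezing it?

No, go ahead and freeze it. Slightly slower growth on two antibiotics is normal, particularly with chloramphenicol, and maintaining two plasmids adds a small burden. The colonies caught up, your controls were clean, and all six digests were right, so there is nothing to chase.

For the stock, I would do the following:

1. Grow one of the verified clones overnight in LB with both antibiotics at your usual concentrations, typically 50 µg/mL kanamycin and 25 to 34 µg/mL chloramphenicol.
2. Mix 500 µL of culture with 500 µL of sterile 50% glycerol in a cryovial and store it at −80°C. Make a second vial as a backup, ideally from another verified clone.
3. When you need it, scrape a little from the frozen surface without thawing the vial and streak on both antibiotics. Allow a few extra hours for the colonies to reach picking size.

Keep the leftover minipreps at −20°C too. A prep from this strain will always contain both plasmids, so if you later want one alone, retransform a small amount, select with only its antibiotic, and patch for colonies sensitive to the other.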